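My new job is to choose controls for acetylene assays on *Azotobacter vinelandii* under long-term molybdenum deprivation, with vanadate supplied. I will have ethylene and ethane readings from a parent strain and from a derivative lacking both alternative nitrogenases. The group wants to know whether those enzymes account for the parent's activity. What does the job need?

I am tempted to call the derivative a blank, since its only nitrogenase normally needs Mo. But starved like this, it makes roughly parental amounts of both gases. That also means I cannot credit ethane to Vnf or Anf without separate evidence.

So I will first run the two strains side by side in our vanadate medium, with and without 1 µM Mo, using cell-free vials for background. The depleted derivative becomes my negative control only if it matches those vials while the parent is active. If it is active too, I will not use it as a blank.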